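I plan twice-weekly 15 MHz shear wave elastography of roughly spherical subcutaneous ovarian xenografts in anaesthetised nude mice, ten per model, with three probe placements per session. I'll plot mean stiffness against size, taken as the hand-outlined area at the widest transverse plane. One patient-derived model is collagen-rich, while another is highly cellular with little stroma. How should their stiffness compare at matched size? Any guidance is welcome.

The comparison starts with what resists shear. Shear wave speed rises with tissue stiffness, and a cross-linked collagen network, tensioned by fibroblasts, resists deformation much more than packed tumour cells with little matrix. Dense cellularity can raise internal pressure, but it usually contributes less to shear stiffness than abundant fibrous stroma does.

One concern is that a single outlined section may misrepresent volume. For roughly spherical tumours, however, volume scales as the widest area to the power 1.5, so matching area approximately matches volume. As a rough example, a 10% area error gives a 15% volume error and only a 5% diameter error. Reversing a substantial stiffness difference would require both a large, systematic difference in shape between models and a steep dependence of stiffness on size. The stated geometry makes that unlikely.

A second concern is measurement distortion. In tumours only a few millimetres across, boundary effects blend the reading with surrounding tissue, while probe pressure can raise apparent stiffness. At matched size these effects are largely shared, and blending would tend to narrow the gap without reversing it. A thick gel layer, minimal contact and a scale high enough to avoid clipping should keep them modest.

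Necrosis could also soften the centres of large tumours or leave gaps in the map. This is most likely late in growth and, if it mainly affects the cellular model, would widen the expected difference. Histology at harvest can identify it and confirm the collagen content.

The collagen-rich model should therefore be stiffer at matched size, with its curve lying above that of the cellular model. The gap may widen if collagen accumulates during growth, although its magnitude must be measured. Outlined area is an adequate size measure. Average the three placements per session, follow each tumour's trajectory, and compare the models over their shared size range.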